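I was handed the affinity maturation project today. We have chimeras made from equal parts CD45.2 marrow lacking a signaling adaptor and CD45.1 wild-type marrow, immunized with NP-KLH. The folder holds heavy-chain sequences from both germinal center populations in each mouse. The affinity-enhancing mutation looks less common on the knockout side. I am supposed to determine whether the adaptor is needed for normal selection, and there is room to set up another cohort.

These sequences come from cells that survived a contest for antigen and T cell help, and each population set the conditions for the other. The knockout might be poorly selected, or its partners might be selected unusually strictly. Both would produce what is in this folder. For now, I can report only a difference relative to competing wild-type cells.

What I need most is to see the same reference cells beside ordinary neighbors. I will make knockout:reference and wild-type-littermate:reference chimeras together, from one reference marrow preparation, with identical allotype arrangement, ratio, dose and immunization. The control arm gets about half the mice, since my answer depends on noisy comparisons between animals.

For each mouse, I will calculate the fraction of sequences carrying the mutation within each sorted population. Each genotype's share of all the mutation-bearing sequences would not tell me who changed. My plot will show four groups, with means M for knockout, Rm for its partner, W for littermate and Rw for its partner.

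Then I need three estimates with confidence intervals, treating mice as replicates and cohorts as blocks. M − W tells me how the knockout changed under competition. Rm − Rw tells me how its neighbors changed. Their difference, (M − Rm) − (W − Rw), is the corrected gap. That would suffice for a purely relative question, but it could be strongly negative just because Rm rose.

I will check that W and Rw agree and that any reference shift returns in a repeat cohort. A nonsignificant shift will not reassure me unless its interval excludes a meaningful portion of the gap. If the reference moves, I will see whether more knockout marrow moves it further. Unmixed chimeras will show whether the phenotype needs wild-type competitors.

The precedent involves only one receptor, and stricter selection through lost help remains a hypothesis. I should let our own controls establish the size and direction.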